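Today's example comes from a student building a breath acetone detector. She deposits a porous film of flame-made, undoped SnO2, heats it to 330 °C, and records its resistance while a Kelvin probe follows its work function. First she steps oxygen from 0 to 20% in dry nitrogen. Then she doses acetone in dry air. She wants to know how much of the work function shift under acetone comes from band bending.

Can her oxygen run serve as the reference? On flame-made, undoped γ-WO3 we would hesitate, because resistance and work function can be related non-monotonically there, possibly through molecular oxygen adsorption. But her film is SnO2, the classical material in which oxygen acts through band bending. So she proceeds as usual. She fits ln R against φ for the oxygen steps, confirming a reversible straight line, whose slope is 1/(m_ref·kT). With the bulk unchanged, acetone's band-bending contribution is m_ref·kT·ln(R/R_air), and whatever remains of Δφ is the change in electron affinity.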